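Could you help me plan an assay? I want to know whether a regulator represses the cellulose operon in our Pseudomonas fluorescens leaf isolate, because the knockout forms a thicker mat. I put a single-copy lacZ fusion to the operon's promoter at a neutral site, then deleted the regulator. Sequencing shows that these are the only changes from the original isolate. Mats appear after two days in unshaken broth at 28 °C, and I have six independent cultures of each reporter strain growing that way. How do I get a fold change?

A hasty reading would overstate activity in the strain with the thicker mat, because clumps can make OD600 underestimate biomass. With good dispersal, your planned comparison will answer the question.

I would ask for more strains if both of yours carried a polysaccharide deletion to make pipetting easier. Such a deletion can interact with the regulator mutation and create an apparent effect, even when it is shared. Your sequencing shows only the reporter and the regulator knockout, so the matrix genes are intact and there is no such background to test. Go ahead with the pair you have.

1. Harvest at two days from the unshaken 28 °C cultures. These are the conditions that produce the phenotype, and shaken cultures could behave differently.
2. Collect each mat together with the liquid beneath it, and disperse everything thoroughly, treating both strains alike.
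3. Read OD600 from the same suspension you will assay. If clumps remain, measure total protein too and check that normalising to it gives a similar answer.
4. Run the β-galactosidase assay, recording the reaction time, the volume of suspension, OD420 and OD550.
5. Calculate Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600). The OD550 term corrects for scattering by debris.
6. Take the log of each culture's activity. Calculate the mutant mean minus the wild-type mean, with a 95% confidence interval, and exponentiate to get the fold change and its limits. Report the absolute difference in Miller units as well.

A ratio clearly above one, with a meaningful absolute difference, supports repression under these conditions, whether direct or indirect. A ratio tightly bounded near one means there is no substantial transcriptional effect at this promoter. In that case, look at other matrix outputs to explain the thicker mat.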